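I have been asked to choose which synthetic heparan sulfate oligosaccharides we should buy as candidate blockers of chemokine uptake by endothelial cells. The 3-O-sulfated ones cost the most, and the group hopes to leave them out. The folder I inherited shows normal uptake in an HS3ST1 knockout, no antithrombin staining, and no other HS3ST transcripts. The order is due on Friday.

Dropping those compounds assumes that the chemokine entered cells with no 3-O-sulfate on them. Do I know that? Antithrombin sees only certain motifs, and a blank qPCR does not prove that an enzyme's products are absent. Both could overlook the same chains, and something like three-quarters of the measurable 3-O-sulfated material might still be there. That estimate rests on little evidence, so I need our own number.

I will take about four million cells per genotype, digest them with protease, and add a carbon-13 recovery standard before anion exchange and desalting. Next I will add carbon-13 oligosaccharide standards for several 3-O-sulfated motifs, digest with heparin lyases I and II, and add labeled disaccharide standards. After tagging with 2-aminoacridone, I will run LC-MS/MS for disaccharides and tetrasaccharides. The tetrasaccharides are essential, because many 3-O-sulfated sites resist further cleavage.

Each amount is the native peak area divided by the standard's area, times the amount of standard. I will compare each species and the sum across genotypes, checking recovery and any shifts in N-, 2-O- and 6-O-sulfation. Only motifs that vanished can come off the shopping list. Those that persist, or lie outside the panel, remain candidates.

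Before spending anything, I should also see whether heparinase reduces uptake. If it does, I will order pairs differing by one 3-O-sulfate and compare them in binding and uptake competition, remembering that extra charge alone might make a better blocker. Competing with antithrombin would leave the same motifs untested. Should a knockout effect emerge later, I will check it by rescue with active versus catalytically inactive enzyme.

If the spectrometer is unavailable before Friday, the 3-O-sulfated candidates stay. All the folder establishes is that uptake can do without HS3ST1-dependent, antithrombin-binding sites.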